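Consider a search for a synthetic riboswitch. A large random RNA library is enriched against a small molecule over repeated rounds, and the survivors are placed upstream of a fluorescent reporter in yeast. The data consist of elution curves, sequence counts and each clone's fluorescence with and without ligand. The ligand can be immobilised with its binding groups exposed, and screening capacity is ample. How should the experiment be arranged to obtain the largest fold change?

The usual choice is Capture-SELEX alone, which rewards structural change but only among RNAs that first hybridise to an oligonucleotide. If an aptamer's own fold makes it hybridise a fraction h as well as its competitors, its relative abundance after n rounds scales as h^n, other things being equal. Regulatory strength appears nowhere in that penalty, so the typical clone can improve while the best disappears.

A ligand column imposes no such penalty, but gives no reward for switching either. Its switches may therefore be too rare to move a median. The procedure follows from these two facts.

1. Divide the library into capture and column arms, and never mix them.
2. Perform about seven capture rounds with five-minute elutions in roughly 100 µM ligand. Stop after two rounds of clearly rising elution to preserve diversity.
3. Perform about ten column rounds: preclear on blank resin, bind to ligand resin, wash with twelve column volumes and elute with roughly 500 µM ligand. Wash more after enrichment appears, and counter-select if nonspecific retention grows. Save every round, since reducing the eluting concentration can deplete good switches.
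4. Guided by enrichment, insert approximately capture rounds five and seven and column rounds six, eight and ten into the reporter's 5′ UTR. Presort for expression without ligand.
5. Normalise each clone to a constitutive second fluorophore, then divide its untreated value by its treated value.
6. Sample about 100 clones per pool. When capture hits recur, devote everything left to late column pools, regardless of low medians or read counts. This allocation matters most. Setting the chance of missing a hit, (1 − f)^N, to 0.05 gives N ≈ 3/f clones for frequency f.
7. Retransform outliers, establish dose response and specificity, and assay column hits for hybridisation to learn whether capture could have found them.
8. Vary each winner's closing stem in length and stability, which can improve regulation without tightening binding.

The argument establishes a blind spot, but evidence on how often the winner lies there is slight. Capture alone remains sensible for moderate goals, small screens or ligands masked by coupling.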